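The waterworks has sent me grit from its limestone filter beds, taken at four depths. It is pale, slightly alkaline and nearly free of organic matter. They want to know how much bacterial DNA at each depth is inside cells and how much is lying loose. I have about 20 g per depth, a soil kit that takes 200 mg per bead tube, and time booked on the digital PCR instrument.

My instinct is to bead-beat the grit so that I catch the attached cells. But even a normal load can cost more DNA than those cells supply, perhaps by binding released DNA or shielding cells. Returning solids to the tube tends to help with soil, compost and sludge, whereas in lean alkaline sediment it can leave less than a hundredth of the DNA recovered. My grit resembles sediment, so I will start by removing it.

1. To 200 mg, I add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. I mix gently twice for 5 minutes, chilling between.
2. I spin at 500×g for 10 minutes at 4 °C and save the supernatant.
3. I wash and spin twice more with 400 µL of buffer, pooling the supernatants.
4. I spin the pool at 10,000×g for 30 minutes at 4 °C and purify extracellular DNA from the liquid without lysis.
5. I bead-beat only the cell pellet in kit lysis buffer.

Sediment evidence is thin and labs disagree, so a replicated pilot must decide. I will spike grit with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, and wait 15 minutes. With buffers held constant, I will extract the pellet alone, the solids alone and both together, then count unique single-copy targets by digital PCR, diluting to check inhibition.

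Percent recovery is 100 × copies per µL of eluate × elution volume ÷ copies added. If the combination trails the pellet alone, the grit stays out or gets its own tube. These counts will also set my elution volumes and dilutions.

I must assay every spike in both fractions, because removing grit does not guarantee purity. Fresh spikes probably detach more easily than residents, so I will compare native 16S yields and profiles too. The slow spin removes larger cells, which rules out using these extracts for eukaryotes.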